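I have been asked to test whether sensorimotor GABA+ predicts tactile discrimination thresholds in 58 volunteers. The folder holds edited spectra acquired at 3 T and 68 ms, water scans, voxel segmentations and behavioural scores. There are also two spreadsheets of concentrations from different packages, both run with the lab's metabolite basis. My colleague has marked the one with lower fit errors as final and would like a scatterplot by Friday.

This regression depends on ordering people correctly, and low fit error doesn't establish that. With macromolecules missing from the basis, GABA can stretch to cover them and the neighbouring 3.2 ppm feature. I could end up correlating touch thresholds with an artefact precisely because the fit looks so good.

Before opening the scores, I'll draw each package's average components, baseline and residual over the average spectrum. I want GABA clear of 3.2 ppm and no baseline hump at 3.0 ppm, even at the cost of leftover peaks.

If I can refit, I'll use a stiff baseline and include a 3.0 ppm macromolecule Gaussian, scaled to two protons and 14 Hz across at half height. GABA plus that term becomes my predictor, provided neither spreads sideways.

Useful estimates should also rise with grey matter fraction. I'll compute rank correlations from water-referenced values before tissue correction, drop bivariate outliers, and bootstrap volunteers to compare packages. At this sample size each coefficient is uncertain by about ±0.25, so the shapes will probably decide. Then I'll fix the model and run the regression.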